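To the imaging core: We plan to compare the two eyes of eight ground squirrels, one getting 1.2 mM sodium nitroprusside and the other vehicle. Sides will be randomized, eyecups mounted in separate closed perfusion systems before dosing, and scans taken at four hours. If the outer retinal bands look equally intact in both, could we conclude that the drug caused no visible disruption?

Your treated and reference tissues come from one animal, and such pairing can hide an effect if treatment harms both. In living squirrels, injecting this concentration into one eye can damage the other, making the two look misleadingly alike. Nobody knows how, but any route requires some connection between the eyes once the drug is given.

Yours will already be out of the animal, sharing no blood, nerves or bathing fluid. The vehicle eyecup is therefore unexposed, and you could conclude that four hours of treatment caused no visible disruption in this preparation. Book each pair into one session, and we'll run the ordinary paired comparison.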